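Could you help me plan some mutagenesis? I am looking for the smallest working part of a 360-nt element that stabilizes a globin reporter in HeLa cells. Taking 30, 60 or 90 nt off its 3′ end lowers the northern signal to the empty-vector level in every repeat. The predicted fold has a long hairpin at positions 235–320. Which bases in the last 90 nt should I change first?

Cut further before changing any. All three constructs retain some or all of that hairpin, which may be dispensable yet disrupt the core once trimming disturbs it. Remove it entirely by ending constructs at 230, 223 and 215. Score each as (construct − empty)/(full length − empty). Take the shortest reproducibly active construct as your boundary, even though longer ones failed, and stop only when deeper cuts, including the next whole domain, remain inactive. How often activity returns is unknown. If yours never does, keep your present boundary.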